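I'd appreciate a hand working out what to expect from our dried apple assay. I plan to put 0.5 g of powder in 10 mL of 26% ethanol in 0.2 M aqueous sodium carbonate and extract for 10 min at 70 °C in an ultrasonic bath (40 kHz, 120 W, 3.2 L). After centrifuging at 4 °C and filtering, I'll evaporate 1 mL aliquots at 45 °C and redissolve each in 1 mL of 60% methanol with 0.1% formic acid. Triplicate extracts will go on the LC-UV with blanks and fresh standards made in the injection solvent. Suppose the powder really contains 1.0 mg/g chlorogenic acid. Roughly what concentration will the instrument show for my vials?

The 0.2 M sodium carbonate is the deciding detail, because it puts your extraction at roughly pH 11 or above. Ten minutes of ultrasound at 70 °C would cost little chlorogenic acid in a mildly acidic solvent. In hot, aerated alkali, however, it rapidly isomerises to neochlorogenic and cryptochlorogenic acids, its ester bond hydrolyses, and its catechol group oxidises to brown products. Those losses continue during evaporation.

Redissolving won't even neutralise the residue. Each aliquot carries 200 µmol of carbonate against only about 26 µmol of formic acid. Your standards never meet the alkali, so they will look fine.

Full recovery would give 0.5 mg in 10 mL, or 50 µg/mL. Expect far less, as a rough guess a few µg/mL or even no quantifiable peak, although the exact loss would have to be measured.

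I would extract in about 60% methanol with 0.1% formic acid instead, and spike some powder beforehand to check recovery. Unspiked extracts should then read close to 50 µg/mL.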